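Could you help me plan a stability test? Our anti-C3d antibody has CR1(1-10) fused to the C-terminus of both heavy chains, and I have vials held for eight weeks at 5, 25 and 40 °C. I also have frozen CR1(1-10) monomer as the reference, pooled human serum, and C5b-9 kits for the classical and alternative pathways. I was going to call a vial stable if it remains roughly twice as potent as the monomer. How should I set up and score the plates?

Your two CR1 units are tethered together, and one of your assays runs on clustered C3b. Once one unit binds there, its partner can probably engage a neighboring C3b. Intact material should therefore be about 6 to 12 times as potent as monomer in the alternative pathway. Classical convertases are built on C4b and appear to benefit less, so expect about twofold there. A vial that is only twice as potent in both assays may be badly damaged.

1. Titrate each sample beside the monomer on the same plate, with identical serum dilution. Extend the series to reach both plateaus, remembering that the fusion's alternative-pathway curve will sit at much lower concentrations.
2. For each pathway, calculate R = IC50(monomer) / IC50(fusion) in moles of intact protein. R/2 gives the gain per CR1 unit.
3. Apply separate limits. Your attachment geometry is the best-performing one and the one these expectations describe, so begin with 4-15 for the alternative pathway and 1-3 for the classical.
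4. Replace those limits after independent runs of verified, unstressed lots, using the mean of log R plus or minus three standard deviations. The starting ranges are judgments, and the 6-12 figure does not describe lot variation.
5. Interpret the ratios as a pair. An alternative-pathway R of 1-3 suggests lost bivalency even when the classical test passes, so examine that vial for clipping. Two low ratios point to overestimated concentration or general inactivation. A ratio above range calls for checks on reference degradation, concentration and aggregation.
6. Confirm the pattern by hemolysis, and include the parent antibody, which should not inhibit.

The avidity explanation is inferred. You can separate valency from targeting with a single-CR1 fusion and an untargeted bivalent Fc fusion. Also test C3d binding in each vial, since high potency does not prove that targeting survived storage.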